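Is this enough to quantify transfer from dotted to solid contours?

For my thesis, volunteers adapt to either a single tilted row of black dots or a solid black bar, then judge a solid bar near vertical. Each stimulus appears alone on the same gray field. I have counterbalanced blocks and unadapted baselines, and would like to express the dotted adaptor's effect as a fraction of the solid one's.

Dividing the cross-class aftereffect by the within-class one is standard, though it misleads when only the within-class pair shares a background. That happens when an adaptor is embedded in inducing lines and the test sits on plain gray, since the change of surroundings itself weakens the aftereffect.

Your dots are the contour itself, and everything appears on one gray field, so go ahead. Subtract baseline subjective vertical from each adapted value, divide the dotted-to-solid shift by the solid-to-solid shift, and report both shifts and the ratio with confidence intervals.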